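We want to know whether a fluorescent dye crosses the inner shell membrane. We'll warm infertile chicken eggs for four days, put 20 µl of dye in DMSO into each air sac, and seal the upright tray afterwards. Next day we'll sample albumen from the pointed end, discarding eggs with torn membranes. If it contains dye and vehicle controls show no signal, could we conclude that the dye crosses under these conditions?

Leaving a batch standing with neat solvent in one spot is risky when something that can be killed lies beneath it. With early embryos, even minutes upright reportedly increases mortality, probably because they float next to the DMSO, so each egg is sealed and laid flat at once.

That hazard needs an embryo, and infertile eggs have none. There are no deaths to distort your result.

Yes, dye in the albumen would show that it crosses when applied in DMSO to upright eggs. Inject the whole tray, seal it afterwards, and read the samples against your vehicle controls as planned.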